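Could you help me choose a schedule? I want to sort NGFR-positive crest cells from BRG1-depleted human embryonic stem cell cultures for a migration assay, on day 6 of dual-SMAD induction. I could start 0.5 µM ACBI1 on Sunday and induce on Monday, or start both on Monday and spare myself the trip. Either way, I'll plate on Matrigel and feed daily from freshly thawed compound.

Loss of potency over the week is the usual concern, but your fresh daily doses cover that. What separates the schedules is whether depletion finishes before the signal arrives or has to race it. Cells can begin choosing a fate with the help of a protein that is on its way out, or of the state it leaves behind.

Lingering BRG1 or slowly changing chromatin probably explains why ACBI1 begun at induction leaves NGFR at control levels. With the Monday start, you could reach the sorter with almost nothing to collect.

Go in on Sunday, because even this rapid degrader needs a head start. Add it in pluripotency medium a full 24 hours ahead, as shorter leads are untested. On Monday, check in parallel wells that BRG1 is gone and OCT4 and NANOG remain, then induce with compound. Plan on roughly one cell in ten being crest. If you want to trim the exposure later, vary start and washout days in separate arms.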